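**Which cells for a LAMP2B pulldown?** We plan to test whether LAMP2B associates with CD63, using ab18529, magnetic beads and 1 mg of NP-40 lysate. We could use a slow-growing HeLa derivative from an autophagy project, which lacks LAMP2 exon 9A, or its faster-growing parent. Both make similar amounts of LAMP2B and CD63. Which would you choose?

**Best answer:** Your experiment relies on an antibody picking out one member of a closely related family. Whenever a relative comes down too, it brings its own partners, and they are credited to the protein named on the tube.

The parent line contains such a relative, LAMP2A, which associates with CD63 and Alix. A faint CD63 band from those cells could persuade you of a LAMP2B complex that isn't there. It would repeat nicely and be absent from the IgG lane.

Choose the derivative, because removing exon 9A removes LAMP2A. Although sold as LAMP2B-specific, ab18529 can precipitate substantial LAMP2A, probably because the tails are related. The evidence is qualitative and from one human line, so run a portion of parental lysate alongside to assess your lot. Blot both eluates for LAMP2A with ab18528, and for LAMP2B and CD63, keeping input lanes for each. If CD63 comes down only from the parent, its recovery depends on LAMP2A. Assign it to LAMP2B only if it persists in the derivative and disappears from pulldowns of cells lacking LAMP2B.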